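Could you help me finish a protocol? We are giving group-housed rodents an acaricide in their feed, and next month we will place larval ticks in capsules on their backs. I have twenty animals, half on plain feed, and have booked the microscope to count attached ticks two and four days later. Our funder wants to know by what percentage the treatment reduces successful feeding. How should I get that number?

Build the experiment around catching the larvae that finish feeding and drop off. Subtracting your two microscope counts will tend to flatter the drug. Many feeders are never seen, killed larvae stay in place, and late arrivals replace those that leave. A count can therefore hold steady on an animal that is shedding fully fed ticks.

1. Apply 40 larvae to each animal, running the ten treated hosts and ten controls together.
2. Move each host into its own wire cage over a water moat, so that every tick can be traced to its source.
3. Search the moats twice daily from the day of infestation through day 4, continuing while live larvae are feeding. Tally flat and replete larvae separately.
4. Find the mean replete count per control host, C, and per treated host, T, including zeros. Efficacy is 100 × (C − T) / C.
5. Keep the replete larvae for about eight weeks and recalculate using nymphs per host. This captures deaths after feeding.
6. State how many hosts produced any replete larvae. Your sample size is ten per group, however many ticks you apply.
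7. Measure plasma drug in every treated animal, using the sulfone metabolite if the drug is fipronil. Shared feed hides intake, and one light eater can produce all your survivors. Compare concentrations with replete counts to locate the protective level.
8. Confirm that all controls produced replete larvae, and compare the share of applied larvae accounted for in each group. Unequal losses can distort the answer.

Use your microscope booking to document larvae that died attached. Subtraction may run ten or more percentage points high when some ticks survive, but the evidence is too sparse to support an adjustment. You can check the gap in your own records. Finally, tell your funder that field performance needs a separate test.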